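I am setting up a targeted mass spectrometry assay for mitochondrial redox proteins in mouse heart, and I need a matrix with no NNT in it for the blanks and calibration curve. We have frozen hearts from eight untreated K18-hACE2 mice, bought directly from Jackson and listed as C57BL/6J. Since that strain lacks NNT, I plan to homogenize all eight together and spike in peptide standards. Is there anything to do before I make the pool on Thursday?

Keep the hearts separate until each has an Nnt genotype. K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has an intact gene. Mice of Jackson origin can carry intact Nnt despite the C57BL/6J label, and that can be true of a whole cohort. A single carrier would put endogenous NNT into every blank and calibrator.

1. Cut a small piece from each heart and extract DNA.
2. Run a PCR that distinguishes the intact and deleted alleles, with known controls for both.
3. Pool only hearts homozygous for the deletion. Heterozygotes make full-length protein, so leave them out, along with any heart whose reaction failed.
4. Save any carrier tissue as a positive control for your peptides.
5. Write each genotype in the sample log, separately from the supplier's description.

If no heart qualifies, obtain tissue from verified deletion homozygotes. Ordering more K18-hACE2 mice would not spare you the testing, because the frequency of the intact allele in current stock has not been established.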